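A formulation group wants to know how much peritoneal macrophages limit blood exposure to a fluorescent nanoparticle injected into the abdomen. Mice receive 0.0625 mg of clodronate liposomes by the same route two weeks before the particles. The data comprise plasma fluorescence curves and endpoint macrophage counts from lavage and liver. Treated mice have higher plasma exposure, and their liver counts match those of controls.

Begin with where liposomes go. Some escape the cavity through lymph and enter blood, from which Kupffer cells efficiently capture them. Even this small dose kills most Kupffer cells, and monocytes then fill the vacancies.

The later count is therefore N = S + R, where S denotes survivors and their descendants, and R denotes recruits. Since R grows to replace what was lost, a normal N says little about S.

Two further measurements separate the terms. At 24 hours, R is small, so comparing treated and control counts exposes the loss. Later, original cells carry TIM4 while fresh recruits lack it, giving S ≈ N × the TIM4-positive fraction. Measure N using an F4/80-high, CD11b-intermediate gate with no TIM4 requirement, or R disappears from view. Recruits can eventually acquire TIM4, so longer experiments need fate mapping.

Whether this turnover changes particle clearance is unknown, and omental macrophages may also be depleted. Before assigning the extra exposure to cavity macrophages, restore purified congenic cells, check their location, and test whether the plasma curve normalizes.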